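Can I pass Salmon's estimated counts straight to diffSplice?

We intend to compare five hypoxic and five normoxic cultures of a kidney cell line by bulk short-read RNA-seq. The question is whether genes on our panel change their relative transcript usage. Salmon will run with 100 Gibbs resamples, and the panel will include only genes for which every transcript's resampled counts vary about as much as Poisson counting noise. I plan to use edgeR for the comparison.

Yes, raw estimated counts are fine for this panel.

Extra care is needed when reads fit several isoforms and their uncertain assignment inflates the variance of transcript counts. The default then is to divide each transcript's counts by its quantification overdispersion before edgeR's diffSplice. Division doesn't benefit every tool: in simulations it controls DEXSeq's gene-level false discovery rate, does little for DRIMSeq and harms satuRn's rankings. Labs report differing results, so anyone in that position should check their choice on simulated reads resembling their experiment.

Your inclusion rule settles the matter here. Resampled counts that vary like Poisson noise have an overdispersion near 1, and that will be true of every transcript you test. Dividing by about 1 barely changes either the counts or which transcripts pass the filter. You can see the values in `catch$annotation$Overdispersion` after importing with catchSalmon.

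Put the raw estimates in a DGEList, filter low counts and normalize using the whole library. Then keep your panel, fit the two groups with glmQLFit, and run diffSplice with transcripts grouped by gene.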